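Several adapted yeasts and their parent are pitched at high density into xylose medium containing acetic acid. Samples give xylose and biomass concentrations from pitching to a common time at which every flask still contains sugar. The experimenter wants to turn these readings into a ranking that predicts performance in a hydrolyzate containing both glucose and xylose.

Suppose biomass concentration X waits through lag L, then consumes xylose at specific rate r. By time T, consumption is ΔS = rX(T − L), so measured uptake is q = ΔS/(XT) = r(1 − L/T).

Xylose preculture pushes L toward zero, hiding any adaptation that shortens it. Glucose preculture retains L and can therefore reorder strains. Evidence for reversals is sparse, so check directly: grow every strain on each sugar, harvest before depletion, and rank q separately. Favor the glucose-grown order when the process consumes glucose first.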